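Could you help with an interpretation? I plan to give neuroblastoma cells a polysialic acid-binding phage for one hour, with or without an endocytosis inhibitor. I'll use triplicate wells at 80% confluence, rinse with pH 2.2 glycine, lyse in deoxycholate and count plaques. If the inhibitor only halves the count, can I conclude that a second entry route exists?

You would be inferring location from what you recover out of whole cells. Anything clinging to a sample's exterior joins its contents on extraction, and gets reported as having entered. Chemists meet this with marine algae: selenite stays on the cells through saline washes and is scored as internal. Adding phosphate helps remove it, probably by competing for surface sites.

Your clinging material is phage held by polysialic acid. Blocking entry need not reduce that pool, so even complete inhibition could look partial, and your second route might be nothing more than attachment.

Although the evidence is qualitative, acid strips this phage incompletely and alters the cells. Proteases are a poor substitute, since some phage stays infectious. Let soluble receptor compete it off: wash twice with medium, incubate three times for five minutes at 37 °C in fresh medium with 1 mg/mL polysialic acid, and wash five times with PBS. In both treatment groups, subtract the titer of identically processed, unlysed cells. Pursue a second route only if corrected uptake persists while cells loaded at 4 °C, which bind phage without admitting it, strip to background.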